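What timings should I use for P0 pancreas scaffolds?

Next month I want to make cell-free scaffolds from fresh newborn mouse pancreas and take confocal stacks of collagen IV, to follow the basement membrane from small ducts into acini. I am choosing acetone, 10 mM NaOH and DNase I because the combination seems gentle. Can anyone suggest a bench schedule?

The age of your mice is what stands out. At birth, mouse pancreas comes through that combination collapsed, however gentle it seems. You would still see collagen, but the basement membranes you hope to follow would be full of gaps. A short crosslinking bath before cell removal prevents this. It matters less by two weeks of age, but at P0 you need it.

Make fresh 5 mM EDC (a water-soluble carbodiimide) in 0.1 M MES at pH 4.7, and rock the tissue in it for 5 minutes at room temperature. Rinse in water now and between all later steps. Allow 2 hours for acetone, replacing it after the first hour. Leave the tissue in NaOH until it turns transparent, roughly 20 minutes, and finish with 500 U of DNase I for 2 hours at 37°C.

Cellular staining still disappears after this treatment, while the matrix keeps a native-like appearance. Stain a littermate's intact pancreas alongside for collagen IV, nuclei and E-cadherin as your reference, and start every scaffold with the EDC bath.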